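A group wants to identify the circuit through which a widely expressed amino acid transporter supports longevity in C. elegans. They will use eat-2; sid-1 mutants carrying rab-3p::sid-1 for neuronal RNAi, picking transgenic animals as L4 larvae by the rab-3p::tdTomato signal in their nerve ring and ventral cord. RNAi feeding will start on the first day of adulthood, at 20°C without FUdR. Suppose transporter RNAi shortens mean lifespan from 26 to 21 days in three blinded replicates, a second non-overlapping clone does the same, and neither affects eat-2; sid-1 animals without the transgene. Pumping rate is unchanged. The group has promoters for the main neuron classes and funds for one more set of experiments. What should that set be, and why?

The lifespan drop repeats under blinding and with a second clone, so chance and off-target silencing are unlikely. Unchanged pumping argues against a simple reversal of the eat-2 feeding defect. Adult treatment avoids most developmental effects, and omitting FUdR removes a drug interaction. I accept that losing this transporter probably shortens life.

Where it is being lost is less clear. Animals without the transgene lack SID-1 everywhere, while transgenic animals regain it wherever the construct is expressed. Their comparison shows that the effect needs the transgene, but placing it in neurons depends entirely on the promoter staying confined to them.

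The evidence for that is tdTomato in L4 larvae, whereas silencing acts over weeks of adulthood. Bright nerve cords don't exclude faint or later expression elsewhere, and transgenes can leak in the intestine. A little SID-1 there could be enough, because the gut meets the ingested RNA first and silencing is amplified. An amino acid transporter in the gut of a food-restricted animal is also a very plausible requirement for long life. Both clones would share this problem.

Restoring SID-1 in individual neuron classes would build on that untested assumption. Negative results could mean either redundancy among neurons or the wrong tissue altogether, and a positive could reflect another leaky construct. The last funds could buy an uninterpretable map.

I would therefore spend them on establishing the tissue by a method independent of SID-1. I would add a fluorescent degron to a cytoplasmic end of the endogenous transporter in eat-2 animals, express single-copy TIR1 from either a different pan-neuronal promoter or an intestinal one, and compare lifespans with and without auxin from the first day of adulthood. My two checks would be imaging ageing adults for tissue-restricted depletion, and running the tagged strain without TIR1 to reveal effects of the tag or auxin. Shortening after neuronal depletion would justify circuit mapping later. Neurons may well be the answer, but I am fairly sure the present evidence doesn't yet establish that.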